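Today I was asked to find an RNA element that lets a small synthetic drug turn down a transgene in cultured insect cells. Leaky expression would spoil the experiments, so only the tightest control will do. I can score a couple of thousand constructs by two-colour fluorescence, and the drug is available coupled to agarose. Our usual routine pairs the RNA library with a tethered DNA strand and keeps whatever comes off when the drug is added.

That routine, Capture-SELEX, discards aptamers whose fold hides the docking site, possibly including my tightest regulator. So I'll also select on the drug-agarose column, keeping the arms separate. Once capture hits repeat, my remaining wells go to individual clones from late column rounds, however inactive those pools seem. Columns don't reward switching, so I'm hunting rare outliers. For 95% odds at frequency f, I need about 3/f clones. Evidence is sparse and comes from yeast, so I'll retest the hits in our cells and see whether they pair with the tethered strand.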